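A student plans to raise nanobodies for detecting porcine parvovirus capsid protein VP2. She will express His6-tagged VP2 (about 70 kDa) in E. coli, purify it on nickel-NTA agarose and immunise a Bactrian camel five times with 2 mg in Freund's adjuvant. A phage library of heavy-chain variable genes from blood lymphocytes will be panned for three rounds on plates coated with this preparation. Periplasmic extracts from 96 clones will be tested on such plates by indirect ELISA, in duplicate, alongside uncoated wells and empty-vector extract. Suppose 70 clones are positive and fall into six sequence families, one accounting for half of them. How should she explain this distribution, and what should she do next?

Let's start with what immune phage display relies on. It works best with a pure, folded protein that looks the same on plastic as in the eventual sample. Our antigen is a bacterially made subunit of a sixty-copy capsid, and we use one preparation throughout, so anything immunogenic in it could be selected.

Could we have picked binders to the histidine tag? It is six residues on a protein of roughly 600, and it is flexible and weakly immunogenic, whereas nanobodies tend to favour folded surfaces. An occasional tag binder is possible, but it would have to outcompete nearly all of VP2 to explain this result. Bacterial contaminants deserve a similar check, since neither uncoated wells nor empty-vector extract excludes them. If VP2 dominates the gel, though, they are unlikely to account for most families.

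Then we ask whether our VP2 resembles the virus. Soluble parvovirus VP2 can assemble into capsid-like particles, including when made in E. coli, so native surfaces are plausible. Unassembled or denatured material also exposes normally buried surfaces, which could cost us some families as detection reagents without making them any less VP2-specific.

So we should read the 70 positives as successful enrichment, most likely of VP2 binders from about six B-cell lineages. One family reaching roughly 35 clones is ordinary after clonal expansion in the camel and three rounds of selection and amplification. Its abundance reflects starting frequency, display and growth as well as binding, so it need not have the best affinity, and six families need not mean six epitopes. Next we express a representative of every family and test it against an unrelated His-tagged protein, a mock nickel eluate, and virus alongside uninfected culture material. We then rank the virus binders by affinity and use competition assays to choose a capture and detection pair.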